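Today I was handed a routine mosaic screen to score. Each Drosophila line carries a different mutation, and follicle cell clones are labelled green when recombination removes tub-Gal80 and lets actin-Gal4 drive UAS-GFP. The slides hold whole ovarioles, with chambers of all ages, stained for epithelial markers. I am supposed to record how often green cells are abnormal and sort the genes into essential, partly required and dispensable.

The middle category is where I could go wrong. Green stops being a dependable genotype at stage 6, when actin-Gal4 probably begins to overpower Gal80 in non-mutant cells. Pooling all ages would mix those normal cells with real mutants and could demote an essential gene.

My scoring sheet therefore starts with a stage column, and only chambers at stage 5 or younger count towards the ranking. That boundary comes from an unquantified observation, so I want otherwise identical FLP-free flies imaged alongside to see when our stocks start leaking.

Any gene needing a later assessment gets a new cross, with clones marked by loss of ubiquitin-driven nuclear RFP. There I must watch for injury, which can wipe out both the marker and polarity staining while leaving cells looking healthy. That means gentle needle dissection, no pipetting until after fixation, and 1000 µl tips. I'll check for twin spots away from polar and stalk cells, and put ovaries incapable of forming clones through the same handling to learn what false ones look like.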